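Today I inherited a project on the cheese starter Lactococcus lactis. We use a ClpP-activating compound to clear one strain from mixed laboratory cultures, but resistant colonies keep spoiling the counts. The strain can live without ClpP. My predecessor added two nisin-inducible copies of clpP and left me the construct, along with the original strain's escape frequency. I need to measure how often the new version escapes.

My first thought is to plate as heavily as possible, since losing three genes should be extraordinarily rare. But their products assemble together. A routine missense change that spoils assembly can tie up good subunits in useless complexes, so one hit could leave escape as common as before.

I will therefore set the density from the old frequency. If that is 10⁻⁶, then 10⁷ to 10⁸ cells should give 10 to 100 colonies. I will plate independent cultures of both strains and divide colonies by viable cells plated.

I also need to know which gene supplies the protein while the compound is present. I will blot both strains with and without nisin, each with and without compound. If treatment drives the native gene far above the additions, I expect native mutants to be highly resistant and added-copy mutants less so. Testing a broad concentration range and sequencing each locus with its promoter will check that.

I am borrowing from slim evidence in another species, so I will promise no improvement before the pilot.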